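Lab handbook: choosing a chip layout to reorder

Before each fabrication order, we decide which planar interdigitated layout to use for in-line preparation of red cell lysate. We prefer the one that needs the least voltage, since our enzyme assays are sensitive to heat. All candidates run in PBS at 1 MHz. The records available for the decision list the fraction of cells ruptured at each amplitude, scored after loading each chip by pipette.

1. Set those records aside. In motionless PBS, negative dielectrophoresis gathers cells at the weak-field electrode centres, so a good layout can appear useless.
2. Retest every candidate with continuous pumping, because flow takes cells through the strong edge fields.
3. After several transits, compare both ends. Cells entering without exiting or accumulating indicate complete lysis.
4. Reduce voltage stepwise until survivors appear, keeping well under 50 °C to exclude thermal rupture.
5. Repeat across speeds, since thresholds depend on speed. Order the layout that clears at the lowest voltage at our working throughput.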